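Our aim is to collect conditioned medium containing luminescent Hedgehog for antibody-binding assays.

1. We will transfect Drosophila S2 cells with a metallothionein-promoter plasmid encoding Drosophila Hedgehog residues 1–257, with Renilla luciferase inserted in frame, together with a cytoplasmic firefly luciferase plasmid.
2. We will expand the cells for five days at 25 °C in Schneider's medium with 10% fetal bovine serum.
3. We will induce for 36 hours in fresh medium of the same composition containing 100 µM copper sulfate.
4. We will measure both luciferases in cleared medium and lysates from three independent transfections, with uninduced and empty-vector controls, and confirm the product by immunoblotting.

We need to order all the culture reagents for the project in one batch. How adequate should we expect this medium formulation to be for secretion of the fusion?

Residues 1 to 257 end at the point where Drosophila Hedgehog normally cleaves itself, so this construct lacks the C-terminal domain that attaches cholesterol. That largely settles my first concern about the medium. Cholesterol-modified Hedgehog clings to membranes and relies on Dispatched and carriers such as lipoproteins for release, which could make the amount and type of serum important. This fusion may still be palmitoylated, but it retains its signal sequence and should leave through ordinary secretion. I would not expect extra serum or a lipoprotein supplement to improve its release much.

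I looked harder at the copper, because 100 µM is below the 500 µM or so often used with this promoter, and serum proteins and amino acids will bind some of it. Induction may therefore be below maximum. Still, the response is graded, and I expect useful expression at this concentration, particularly with a reporter as sensitive as Renilla. Pushing copper upward eventually gives diminishing returns and stresses the cells, and material spilled from dying cells is no help in a binding assay.

The timing seems reasonable too. Five days of expansion will dilute transiently transfected plasmid, but should leave plenty of expressing cells. Thirty-six hours in fresh medium then allows the fusion to accumulate, while a much longer collection would bring more crowding and degradation. The 10% serum should support the cells and reduce losses to plastic.

I could be misled by Renilla activity that came from lysis or from a clipped fusion, but the outline already covers both. Cytoplasmic firefly luciferase in the medium will reveal leakage, and the immunoblot will show whether the product is intact. Comparing medium with lysate will also reveal retention.

I am fairly confident that Schneider's medium with 10% fetal bovine serum and the planned copper will be adequate. I would order the reagents as listed and go ahead.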